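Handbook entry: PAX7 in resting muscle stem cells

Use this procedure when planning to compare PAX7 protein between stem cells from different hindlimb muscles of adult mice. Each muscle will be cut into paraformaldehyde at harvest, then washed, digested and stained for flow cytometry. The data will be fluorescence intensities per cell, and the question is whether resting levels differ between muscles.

Living muscle stem cells activate p38 and JNK when dissociated, and preparations meant for culture or grafting benefit from SB202190 plus SP600125. This tissue is fixed before digestion. Fixed cells cannot mount that response, so the inhibitors have nothing to prevent.

1. Cut each muscle into small pieces in fixative immediately after removal. Quick penetration preserves the resting state.
2. Hold fixation time and temperature constant, because crosslinking affects both cell release and antibody binding.
3. Quench and wash thoroughly, so that leftover fixative does not inactivate the enzymes.
4. Digest with the usual enzyme mix for fixed muscle, then filter out fragments that could clog the cytometer.
5. Permeabilize and stain all samples with one antibody mix, so that their intensities are comparable. Include a control lacking the PAX7 antibody to show background.
6. Acquire on the same settings and compare median intensities within each mouse, since the animal is the replicate.

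Run the whole procedure with ordinary, inhibitor-free solutions.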